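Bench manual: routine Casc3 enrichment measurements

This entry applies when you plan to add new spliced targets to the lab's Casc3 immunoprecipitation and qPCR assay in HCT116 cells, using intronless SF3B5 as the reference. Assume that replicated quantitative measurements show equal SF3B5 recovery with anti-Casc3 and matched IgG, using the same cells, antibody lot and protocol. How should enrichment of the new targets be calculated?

1. Divide each target's percent input by that of SF3B5, as usual. This understates enrichment when the reference is itself enriched, as human intronless RNAs can be with Casc3. Yours sits at background under these exact conditions, so nothing real is divided away.

2. Keep the customary IgG tube, and recheck SF3B5 against it whenever cells, antibody or protocol change. Intronless RNAs do not behave alike in every laboratory, so the validation is local.

3. For the present assay, keep SF3B5 and report the ratios without correction.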